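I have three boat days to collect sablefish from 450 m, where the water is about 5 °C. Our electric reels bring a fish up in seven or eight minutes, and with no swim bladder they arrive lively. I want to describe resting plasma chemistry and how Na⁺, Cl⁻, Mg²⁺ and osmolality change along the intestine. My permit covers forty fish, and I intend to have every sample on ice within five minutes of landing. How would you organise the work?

Bring most of them home alive, and take your resting values after recovery. The ascent itself probably forces seawater into the gut, however lively the fish looks. Anterior Na⁺, Cl⁻ and osmolality go up while Mg²⁺ goes down, so even an instant dissection can show an absorption gradient that the resting fish never had.

At sea, move thirty fish straight into aerated seawater at 5 °C. Sample the other ten on deck to show the effects of capture, and save some seawater for analysis.

Ashore, keep the tanks quiet and at 5 °C. Nobody knows the minimum recovery time, so sample eight fish each at about two, four and six weeks and look for a plateau. Allow at least four days without feeding or handling before each date.

Use one procedure at sea and ashore. Take blood, euthanise, empty each intestinal segment into a separate tube and centrifuge away the solids. Write down what each gut contains, because the groups also differ in feeding.

Analyse group, segment and their interaction, treating segments as repeated measures within fish. A gradient confined to deck fish should not be called resting absorption, however small its error bars.

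Then check individuals. Resting gut fluid should have nearly the osmolality of plasma. Suspect intrusion if anterior fluid is about 100 mOsm/kg higher, rich in Na⁺ and poor in Mg²⁺. Using Na⁺, (deck − recovered)/(seawater − recovered) gives the approximate share of seawater.

Once the last six fish have recovered, chase them for eight minutes through progressively warmer water, then sample blood and gut fluid. Stress may explain around half of the rise in plasma osmolality, but chasing involves no dragging, and its effect on the gut has yet to be established.

When you write up, acknowledge that your tanks were at surface pressure, so a true effect of depth cannot be excluded.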